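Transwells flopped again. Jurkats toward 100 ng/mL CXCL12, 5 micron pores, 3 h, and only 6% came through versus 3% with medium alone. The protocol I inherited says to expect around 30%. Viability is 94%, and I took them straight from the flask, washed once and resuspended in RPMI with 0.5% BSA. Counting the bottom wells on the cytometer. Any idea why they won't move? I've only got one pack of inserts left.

My first suspect is poorly responsive cells, from dense culture or low surface CXCR4. Use cells at about 0.5 million/mL and rest them for two hours in RPMI with 0.5% BSA. Next is inactive CXCL12, so use a fresh aliquot stored with carrier protein.

Before spending inserts, stain for CXCR4 and compare old and fresh chemokine by calcium flux or two-minute phospho-ERK. If CXCR4 is low, or neither works, thaw earlier Jurkats.

Then run duplicates at 0, 10, 30 and 100 ng/mL, since the response is bell-shaped. For 24-well inserts, put 200,000 cells in 100 microlitres over 600, check for bubbles underneath, and count with beads against an input well. If they signal but still won't cross, try four hours or borrow 8 micron inserts.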